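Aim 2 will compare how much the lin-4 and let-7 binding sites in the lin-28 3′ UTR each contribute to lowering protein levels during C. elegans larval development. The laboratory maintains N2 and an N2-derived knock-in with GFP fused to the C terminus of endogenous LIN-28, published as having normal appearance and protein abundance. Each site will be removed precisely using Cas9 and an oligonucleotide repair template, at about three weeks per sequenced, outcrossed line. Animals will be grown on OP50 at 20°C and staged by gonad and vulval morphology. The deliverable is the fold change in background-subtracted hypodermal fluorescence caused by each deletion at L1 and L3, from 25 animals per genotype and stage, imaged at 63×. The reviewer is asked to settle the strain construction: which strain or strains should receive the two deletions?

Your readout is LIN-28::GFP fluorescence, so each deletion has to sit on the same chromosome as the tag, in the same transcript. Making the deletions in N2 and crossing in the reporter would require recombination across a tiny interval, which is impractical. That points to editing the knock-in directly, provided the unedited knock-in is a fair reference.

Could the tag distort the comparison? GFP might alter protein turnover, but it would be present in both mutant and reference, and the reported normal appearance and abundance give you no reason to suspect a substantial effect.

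Those observations say less about activity, since a slightly weakened fusion could be present in normal amounts and still support ordinary development. Does your deliverable depend on the protein being fully active? It would if you were scoring the defects caused by excess LIN-28, which a weaker protein might fail to produce. You are measuring how much protein is present, as a ratio between animals carrying the same tag. Two untagged lines would take about three weeks each and contribute no fluorescence to that ratio.

The tagged gene does need to retain its native 3′ UTR, and you will read that sequence anyway when you design and verify the edits. Outcrossing is already planned, so background differences should be minor. Putting both deletions in one line would give their combined effect, whereas you want each contribution. If persistent LIN-28 disturbs vulval development, your staging criteria could disagree, in which case go by the gonad, which is largely independent of this timing pathway.

I'm confident the straightforward construction is right for this expression measurement. Make each deletion separately in the existing LIN-28::GFP knock-in, and compare the two homozygous lines with the unedited knock-in at L1 and L3.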